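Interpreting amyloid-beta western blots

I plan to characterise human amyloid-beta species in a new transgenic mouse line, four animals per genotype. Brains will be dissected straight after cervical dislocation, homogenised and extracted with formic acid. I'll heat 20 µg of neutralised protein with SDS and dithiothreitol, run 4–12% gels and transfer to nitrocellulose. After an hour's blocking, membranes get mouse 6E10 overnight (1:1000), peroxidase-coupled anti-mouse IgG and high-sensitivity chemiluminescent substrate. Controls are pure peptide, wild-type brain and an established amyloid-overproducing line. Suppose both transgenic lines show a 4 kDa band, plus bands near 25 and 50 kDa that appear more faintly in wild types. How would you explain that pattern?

Indirect western blotting assumes that the secondary antibody finds nothing on the membrane except the primary. That holds for pure peptide and most cultured cell lysates, but these are unperfused mouse brains, containing blood and therefore mouse IgG. Heating with SDS and dithiothreitol separates IgG into heavy chains near 50 kDa and light chains near 25 kDa, both of which a typical anti-mouse IgG reagent detects. Formic acid is unlikely to destroy all the relevant epitopes, and sensitive substrate needs very little IgG to give a band, so residual blood could readily account for both.

The competing reading is SDS-stable amyloid-beta assemblies, roughly hexamers and dodecamers. However, formic acid dissociates most aggregates, and reassembly would more likely give dimers, trimers or a smear than these two isolated bands. Moreover, wild types have no human amyloid-beta, and 6E10 recognises the rodent sequence poorly. Stronger bands in transgenics do not rescue the oligomer reading, since vascular leakage, plaque-associated immunoglobulin or differing blood content could all increase IgG. Fragments of the precursor protein carrying the 6E10 epitope could contribute, but would explain the exact pair and its presence in wild types less well.

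The 4 kDa band, if it migrates with pure peptide and is absent from wild types, is therefore best read as human amyloid-beta monomer, including monomer released from deposits. The 25 and 50 kDa bands are most likely endogenous IgG light and heavy chains. The established line shares this artefact, so it cannot validate them. A duplicate blot with 6E10 omitted, at the same exposure, should retain both upper bands and lose the 4 kDa band. Characterisation should then use directly labelled 6E10 or a rabbit anti-amyloid-beta antibody with a cross-adsorbed secondary, ideally on saline-perfused brains. Only transgenic-specific bands that survive this change merit investigation as oligomers.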